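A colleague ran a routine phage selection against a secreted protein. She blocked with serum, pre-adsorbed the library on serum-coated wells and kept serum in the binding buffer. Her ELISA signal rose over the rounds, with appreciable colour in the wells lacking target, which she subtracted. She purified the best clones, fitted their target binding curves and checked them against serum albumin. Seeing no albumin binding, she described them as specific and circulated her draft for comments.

The draft's claim goes beyond its controls. A negative result on an unrelated protein argues against general stickiness, but leaves relatives of the target untested. Pre-adsorption does not close that gap, because clones can come through depletion and still bind a blocker homologue as strongly as the target. The colour she subtracted may be a sign of such clones.

The revision should proceed as follows.

1. She should list the proteins in serum and any other blocker used, then compare them with the target by structure and sequence. A lactoferrin target, for example, would point to serum transferrin.
2. She should show target and blocker-only ELISA readings separately for every round, since subtraction hides their relative size.
3. She should test the purified blocker homologue first and state its form. This is the addition most likely to change her conclusion.
4. Albumin can stay, provided it is unrelated to the target. A spare position should go to a charge-matched protein.
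5. The homologue needs the same titration as the target. Twofold steps from about 0.08 to 10 µM suit micromolar binders, with lower points added if responses saturate. The highest concentration suffices for unrelated controls.
6. The unselected parent scaffold should face every protein, to distinguish acquired binding from its own.
7. The word "specific" should give way to each clone's Kd(homologue)/Kd(target), obtained with identical orientation and fitting. Ratios around one show no preference. Constants beyond the tested range are approximate, and those from oligomers on dense surfaces are apparent.

If the homologue binds while parent and unrelated controls stay negative, a shared epitope is likely. Should that make the clones unsuitable, she can change blocker, counter-select with purified homologue and retest. If serum holds no relative, homologues in her intended samples take priority.

Her clones may yet pass. Depletion is known to fail from only limited evidence, and these measurements will settle her own case.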